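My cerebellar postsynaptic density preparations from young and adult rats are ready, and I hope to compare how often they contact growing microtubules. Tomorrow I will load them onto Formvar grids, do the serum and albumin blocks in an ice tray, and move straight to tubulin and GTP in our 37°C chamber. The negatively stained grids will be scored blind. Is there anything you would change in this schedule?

Add a second block just before the tubulin, using 10% goat serum with 1:100 protease inhibitors for 15 minutes at 37°C, followed by a brief rinse. With only the ice-tray blocks, microtubules may cling to the warmed film and cross densities by accident. That can inflate contacts at both ages, even with blind scoring. Simply prewarming in buffer would leave any exposed sites open. This advice rests largely on qualitative observations, so include sample-free grids with and without the extra step. Unless those given both blocks are nearly clean, block longer at 37°C and recheck before comparing ages.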